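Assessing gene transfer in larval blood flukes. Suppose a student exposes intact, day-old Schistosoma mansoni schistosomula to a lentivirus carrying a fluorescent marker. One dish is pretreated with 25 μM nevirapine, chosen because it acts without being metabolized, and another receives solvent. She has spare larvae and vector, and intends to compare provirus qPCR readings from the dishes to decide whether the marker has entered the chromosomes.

The larvae are intact, and that changes what the comparison can show. In whole schistosomula, even nevirapine can leave provirus readings undiminished while sequencing supports integration. She should expect the dishes to read about alike, though this expectation rests on limited evidence and its cause is unknown.

She should instead compare DNase-treated vector with a matched dose held at 65°C for two hours, and sequence vector–genome junctions. Loss of signal after heating, together with host DNA directly adjoining the long terminal repeat's final CA, supports transduction whatever the drug does.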